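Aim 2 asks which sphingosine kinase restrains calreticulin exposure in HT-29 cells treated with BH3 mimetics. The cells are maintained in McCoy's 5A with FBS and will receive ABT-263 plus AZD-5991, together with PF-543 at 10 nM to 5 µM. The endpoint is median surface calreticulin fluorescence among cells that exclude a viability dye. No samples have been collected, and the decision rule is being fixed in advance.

The primary analysis will use cells rinsed and treated in 5% delipidated FBS. We will divide fluorescence with submaximal mimetics plus 100 nM PF-543 by fluorescence with mimetics alone. A ratio reproducibly above one will support SphK1 inhibition as sufficient under these conditions.

Parallel ordinary-FBS cultures will be secondary. They receive sphingosine-1-phosphate (S1P) from serum even when SphK1 is blocked, so a micromolar requirement there will not count as evidence for SphK2. Because this interference has not been demonstrated directly, we will test whether albumin-bound S1P reverses any nanomolar enhancement.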